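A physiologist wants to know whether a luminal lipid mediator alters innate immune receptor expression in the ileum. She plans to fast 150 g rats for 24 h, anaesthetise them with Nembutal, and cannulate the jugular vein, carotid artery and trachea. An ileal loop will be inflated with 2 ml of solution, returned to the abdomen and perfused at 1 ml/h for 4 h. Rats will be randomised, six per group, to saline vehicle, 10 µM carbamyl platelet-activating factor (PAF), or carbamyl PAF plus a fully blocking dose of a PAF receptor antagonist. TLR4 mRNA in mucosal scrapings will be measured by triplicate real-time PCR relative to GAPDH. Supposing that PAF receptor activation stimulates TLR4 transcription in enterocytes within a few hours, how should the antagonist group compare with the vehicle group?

The antagonist group should have about the same TLR4 mRNA level as the vehicle group. Carbamyl PAF raises transcription through the PAF receptor, so full blockade should remove the increase seen with agonist alone.

Surgery, distension and four hours of perfusion could themselves inflame the loop and raise TLR4 expression. To upset the comparison, however, they would have to affect the groups differently, and these randomised rats all undergo the same operation, inflation and perfusion. Any such rise is already part of the vehicle baseline. If handling releases some endogenous PAF, the antagonist would block that too and might bring expression slightly below vehicle, but in a loop with an intact blood supply this should be minor beside the response to continuous 10 µM stable agonist.

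The straightforward prediction therefore holds. With vehicle set to 1, the antagonist group should also read about 1, while carbamyl PAF alone should be higher than both.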